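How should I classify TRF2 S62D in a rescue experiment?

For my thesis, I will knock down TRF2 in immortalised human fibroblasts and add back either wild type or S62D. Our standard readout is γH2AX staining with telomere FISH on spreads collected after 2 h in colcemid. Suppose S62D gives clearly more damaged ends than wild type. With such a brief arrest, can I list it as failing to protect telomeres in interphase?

No, that entry needs evidence from interphase nuclei. In TRF2-depleted human fibroblasts, both S62D and S62A keep telomeres protected in interphase while allowing foci on 2 h spreads. Mitotic loss of protection normally appears to take about four hours of arrest, hence the habit of calling earlier foci inherited. For these mutants, the habit reports a defect that the nuclei do not show.

Fix an untreated coverslip of each line and count γH2AX foci that coincide with telomeres in interphase cells. Include the knockdown without rescue, because a low count is convincing only beside a positive control. Collect spreads at 2 h and 24 h in 100 ng/mL colcemid, adding undepleted cells to display the usual late rise, which excess wild-type TRF2 suppresses.

Judge S62D against the wild-type rescue within each preparation, as telomeres are resolved differently in nuclei and spreads. Give all three counts their own columns. If the excess is confined to spreads, write "protected in interphase, with loss of protection at metaphase by 2 h".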